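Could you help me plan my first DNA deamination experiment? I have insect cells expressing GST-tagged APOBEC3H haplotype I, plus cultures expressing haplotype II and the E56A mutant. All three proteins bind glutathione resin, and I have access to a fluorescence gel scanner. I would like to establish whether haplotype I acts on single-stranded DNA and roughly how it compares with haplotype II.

The bands in this assay arise when the enzyme converts cytosine to uracil, a glycosylase removes the uracil, and alkali breaks the strand there. A shorter fluorescent fragment thus reports deamination, provided the enzyme survived preparation.

That is why you should leave your proteins on the resin. The haplotype I fusion can lose all detectable activity upon elution, making a negative eluate inconclusive. The cause is unknown, so do not count on speed or RNase to rescue it. Activity on beads also drops at 4°C, so do steps 1 to 4 in one session.

1. Capture each protein. Wash with cold PBS containing 250 mM NaCl and 1% Triton X-100, then repeat without detergent.
2. Resuspend to a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
3. Straight away, pipette 18 µL portions with a wide-bore tip, remixing between them. Add 2 µL of 1 µM fluorescent oligonucleotide whose only cytosine follows a thymine.
4. As a starting point, incubate for two hours at 37°C with the beads suspended.
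5. Spin down the resin, treat the supernatant with uracil DNA glycosylase and then alkali, and resolve it on a denaturing gel.
6. Subtract background and calculate product/(product + remaining substrate).

Expect no product from E56A beads or when glycosylase is omitted. Incubate a uracil-containing oligonucleotide with beads to confirm recovery and cleavage. For faint signals, use more or fresher resin, and try RNase A in parallel, since RNA can inhibit APOBEC3H.

Compare the haplotypes at amounts matched on a stained gel, and treat the comparison as approximate, because beads are poorly suited to kinetics. The elution problem rests on an unquantified observation with this one construct. You can test it by assaying matched amounts of bound and eluted protein from the same preparation.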